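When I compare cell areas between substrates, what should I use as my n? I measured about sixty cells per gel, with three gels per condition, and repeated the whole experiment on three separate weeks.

Use n = 3, one for each independent week. Cells on the same gel share a substrate, and gels from the same week share a cell preparation, so counting all 540 cells per condition would make your p values misleadingly small.

- Average the cells on each gel, then average the three gels to get one value per condition per week. Areas are usually skewed, so consider taking logs first.
- If the substrates ran side by side, use a paired t test for two conditions, or repeated measures ANOVA with Tukey comparisons for more. Matching by week removes shifts that affected all substrates together.
- Plot individual cells faintly, colored by week, with the weekly means on top, and report the difference or ratio with its 95% confidence interval.

A mixed model is a good alternative if gels are missing or counts are very uneven. Include random effects for week, substrate within week, and gel, though with balanced data it should give much the same answer.

Your legend could read, "n = 3 independent experiments, each with three gels per condition and approximately 60 cells per gel." If you need more power next time, plan more weeks, even with only thirty cells per gel, since extra cells add little.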